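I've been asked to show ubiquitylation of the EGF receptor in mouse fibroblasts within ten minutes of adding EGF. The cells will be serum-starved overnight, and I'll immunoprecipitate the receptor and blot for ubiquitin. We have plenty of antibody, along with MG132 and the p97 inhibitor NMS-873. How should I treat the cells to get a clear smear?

I'm after a sudden burst of a modification whose raw material is recycled. If I block disposal ahead of such a burst, the material piles up in old products, and little may be left for making new ones.

Here the material is ubiquitin, which the proteasome and p97 both help to return to use. Either drug could leave the receptor short of it when EGF arrives, and I'd blame a weak response or a poor antibody.

For UV-induced ubiquitylation in human cells, pretreatment with a p97 inhibitor can strongly suppress the signal, just as MG132 can, probably by draining free ubiquitin. That loss can outweigh the conjugates saved. Labs' results are mixed, so for this receptor it's a suspicion to test.

I'll start with neither drug, and lyse under denaturing conditions at 0, 2, 5 and 10 minutes to find the peak. If I still need more signal, I'll compare vehicle, an hour's pretreatment, and drug added with EGF, each with an unstimulated partner. I'll divide ubiquitin by recovered receptor and normalize to unstimulated vehicle. Late addition is unproven, so I'll keep it only if it beats vehicle.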